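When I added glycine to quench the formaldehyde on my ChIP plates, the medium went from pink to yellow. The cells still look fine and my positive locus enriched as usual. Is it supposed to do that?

Yes, that's normal. Formaldehyde reacting with glycine releases protons, so the pH drops and the phenol red in the medium turns yellow. With your positive locus enriching as usual, there's nothing to change. Finish the usual 5 minute quench, wash twice with cold PBS and carry on.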